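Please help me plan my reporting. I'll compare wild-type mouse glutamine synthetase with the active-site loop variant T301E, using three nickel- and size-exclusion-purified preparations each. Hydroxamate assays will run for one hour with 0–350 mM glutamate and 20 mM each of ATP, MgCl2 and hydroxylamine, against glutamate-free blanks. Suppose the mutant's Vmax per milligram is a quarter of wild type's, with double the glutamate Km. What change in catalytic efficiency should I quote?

Your Vmax is per milligram, whereas catalytic efficiency is kcat/Km. That would matter if the proteins differed in mass or purity, but one substitution barely changes the subunit mass and both are purified alike, so the conversion cancels in the ratio.

The mutant's relative efficiency is therefore 0.25 divided by 2, or 0.125. Quote an eightfold decrease in catalytic efficiency for glutamate, to 12.5% of wild type, comprising a fourfold lower turnover and a twofold higher Km. Describe these as apparent constants for the hydroxamate assay at 20 mM ATP, MgCl2 and hydroxylamine. Fit each preparation separately, using rates within the linear range, and give the uncertainty across the three preparations.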